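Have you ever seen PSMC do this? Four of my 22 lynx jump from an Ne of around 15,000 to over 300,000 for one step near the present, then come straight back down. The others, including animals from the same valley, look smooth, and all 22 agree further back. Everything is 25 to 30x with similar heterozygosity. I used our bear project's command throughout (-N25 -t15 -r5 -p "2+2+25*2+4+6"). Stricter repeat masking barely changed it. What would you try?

This looks like a known PSMC fitting artefact, in which the grouping of the earliest time intervals produces a sharp false peak in some individuals. A twentyfold jump lasting one step, absent from neighbours in the same valley, is very unlikely to be demographic. Splitting the leading 4 into 2+2, as your command does, is the usual remedy, but in some genomes it creates a spike, possibly because each parameter has fewer coalescences to inform it.

I would first run both the unsplit -p "4+25*2+4+6" and "1+1+1+1+25*2+4+6" on the four, plus two smooth animals as controls. If the spike disappears under either while the older curve stays put, you have your fix. If it moves or gets noisier, look at the RS lines in the final iteration, whose fifth column gives the expected number of segments in each interval. Fewer than about 10 to 20 means too little information, so merge that step with its neighbours instead. Changing -t to 10 is another useful test, because it shifts the interval boundaries, and a real feature should keep its date.

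Run 20 to 30 bootstraps on one affected animal as well. Replicates that flip between spiked and smooth indicate an unstable fit. Plotting earlier iterations helps too, since a peak that keeps growing while the likelihood barely improves suggests overfitting.

If the spike survives different patterns, compare runs of homozygosity and ancestry between the four and the rest. Recent inbreeding or an immigrant ancestor can alter the youngest intervals without changing overall heterozygosity much. Try masking runs longer than a megabase or two, and see whether the four separate on a PCA. Given your depth and masking results, I wouldn't spend more time on filters.

Finally, run all 22 under all three patterns and keep the one that minimises single-step spikes for each animal, since what fixes these four may spoil others. Report the rule and each choice. Smoother does not guarantee correct, so confirm any recent differences between animals under a shared pattern. If no pattern removes a spike, start interpretation beyond the affected step. Either way, show the full curves in the supplement, and use SMC++ on unrelated animals from one population for the recent period.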